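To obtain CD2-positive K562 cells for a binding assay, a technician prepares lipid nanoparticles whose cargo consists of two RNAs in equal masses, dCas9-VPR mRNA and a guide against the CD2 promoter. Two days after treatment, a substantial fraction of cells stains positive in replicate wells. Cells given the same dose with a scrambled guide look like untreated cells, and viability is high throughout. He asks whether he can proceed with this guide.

**Question 1. When does an equal-mass mixture cast doubt on an activation result?**

The concern arises when dCas9-SAM is delivered as RNA, because its separate MS2-p65-HSF1 (MPH) component can, in excess, activate a promoter without a targeting guide. In that system, MPH mRNA is titrated on its own against a scrambled guide, beginning near a dCas9-VP64 : MPH : guide mass ratio of 0.8 : 0.00625 : 1.

**Question 2. Does that concern apply to these particles?**

It does not. He is using dCas9-VPR, whose activation domains are fused to dCas9, and his particles contain no MPH. There is no separate activator to dilute, and the SAM ratio does not transfer. His matched scrambled control also shows no appreciable background at this dose.

**Question 3. What should he conclude and do next?**

He can accept that the guide works. He should report the percentage of CD2-positive cells with the targeting guide minus that with the scrambled guide. He can keep his present mixture, adjust the total dose for expression and viability in the ordinary way, and begin the binding assay with scrambled-guide cells as the negative control.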